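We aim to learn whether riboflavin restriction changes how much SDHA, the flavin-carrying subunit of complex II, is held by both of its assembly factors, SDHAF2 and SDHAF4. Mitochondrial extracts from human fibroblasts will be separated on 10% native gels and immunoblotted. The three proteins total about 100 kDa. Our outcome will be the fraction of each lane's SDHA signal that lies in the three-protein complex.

Simply quantifying the 100 kDa band could measure the wrong intermediate. With purified human proteins on 10% native gels, the trio runs near 150 kDa, as does SDHA–SDHAF4, while SDHA–SDHAF2 and one of several SDHAF4 oligomers run near 100 kDa.

Because positions differ between labs, we will run each purified protein and verified complex beside the extracts, blot for all three, and test binding by co-immunoprecipitation. Membrane-protein standards would also need matching detergent and lipid, but ours are soluble. We will quantify only bands whose migration and binding agree.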